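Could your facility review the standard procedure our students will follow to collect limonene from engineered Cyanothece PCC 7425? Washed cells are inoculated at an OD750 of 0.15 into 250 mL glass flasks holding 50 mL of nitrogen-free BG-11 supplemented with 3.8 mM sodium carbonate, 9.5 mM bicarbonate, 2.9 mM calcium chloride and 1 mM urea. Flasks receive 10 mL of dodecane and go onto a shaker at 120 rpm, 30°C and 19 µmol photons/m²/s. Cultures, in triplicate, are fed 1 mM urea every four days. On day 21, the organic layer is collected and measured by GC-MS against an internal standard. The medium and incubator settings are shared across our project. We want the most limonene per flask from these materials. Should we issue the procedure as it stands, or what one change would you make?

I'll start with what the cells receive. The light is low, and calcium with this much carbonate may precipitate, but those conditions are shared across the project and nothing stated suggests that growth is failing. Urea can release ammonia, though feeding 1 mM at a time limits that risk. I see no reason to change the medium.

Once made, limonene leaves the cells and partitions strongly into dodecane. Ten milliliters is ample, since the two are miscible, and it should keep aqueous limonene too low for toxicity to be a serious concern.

That covers harm from the product, but would this procedure reveal harm from the solvent itself? Every flask meets dodecane immediately after washing and dilution, and the only measurement comes on day 21. If the overlay held the cells back, all three replicates would be held back together, and their agreement would look like success. So the absence of any reported growth problem tells me little about the overlay.

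Dodecane is a standard, usually gentle trap, and nothing in the recipe would let me predict trouble. Experimental data on this strain, though sparse, indicate that its tolerance depends on the nitrogen source. On nitrate, a 20% overlay is nearly harmless. On urea, adding it at this low starting density depresses growth and limonene production. Letting the culture grow for about three days first reduces the inhibition and yields more overall, despite leaving the earliest product untrapped. The mechanism isn't established, and I wouldn't assume it extends to other strains.

I'd issue the procedure with the 10 mL of dodecane added at 72 hours, keeping the feeds and harvest as written. Alongside the first batch, run triplicates with immediate overlay and with none. Following OD750 will expose any remaining solvent inhibition, and total limonene from the two overlaid sets will show what the delay gains.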